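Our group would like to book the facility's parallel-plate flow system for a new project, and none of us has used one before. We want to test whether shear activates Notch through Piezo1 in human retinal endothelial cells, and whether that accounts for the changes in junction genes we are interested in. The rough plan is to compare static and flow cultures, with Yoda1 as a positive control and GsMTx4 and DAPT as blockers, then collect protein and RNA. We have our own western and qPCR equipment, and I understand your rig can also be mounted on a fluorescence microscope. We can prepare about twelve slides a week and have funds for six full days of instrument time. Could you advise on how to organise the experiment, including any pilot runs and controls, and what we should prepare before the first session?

I would use two days for pilots, three for independent replicates and one as a spare, spaced a week apart.

Beforehand, confirm slide compatibility, circuit volume and how many separate loops can run together, since each drug needs its own reservoir. In static cultures, validate your primers and cleaved Notch1 (Val1744) antibody using 0.5 to 2 µM Yoda1. Bring confluent cells on fibronectin, and equilibrate medium and tubing overnight to limit bubbles.

On day one, practise assembly, check attachment at about 10 dyn/cm², and use calcium imaging to test whether GsMTx4 blocks the flow response. Image with DAPT too: it can weaken the calcium response to Yoda1, and if that also happens under flow, a modest drop in gene induction need not involve Notch. On day two, sample at one, three and six hours. Cleavage should precede HES1 and HEY1 induction, but junction genes may need an overnight run.

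Each main day, run static and flow with vehicle, 5 µM GsMTx4 or 10 µM DAPT, pretreating for an hour. Twelve slides covers one early protein and one later RNA sample per condition, with Yoda1 controls in ordinary plates. Match DMSO and medium changes, lyse immediately, and budget enough GsMTx4 to fill the circuit.

GsMTx4 also inhibits other mechanosensitive channels, so spend the spare day on PIEZO1 siRNA if possible. Include NOTCH1 siRNA to check that any junction gene changes blocked by DAPT really depend on Notch1. If DAPT lowers calcium in your pilot, try the ADAM10 inhibitor GI254023X at 5 µM instead, with the same calcium check.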